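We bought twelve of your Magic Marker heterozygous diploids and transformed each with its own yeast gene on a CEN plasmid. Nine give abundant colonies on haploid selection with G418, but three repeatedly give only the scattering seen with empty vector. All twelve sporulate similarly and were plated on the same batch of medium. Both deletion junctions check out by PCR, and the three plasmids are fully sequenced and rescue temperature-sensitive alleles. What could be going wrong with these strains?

The strains may be fine. Magic Marker plating can miss real rescue, even by yeast's own gene. The cause is unclear and it doesn't happen in every setup, so check by dissection first.

1. Dissect about twenty tetrads per transformed strain on YPD, alongside empty vector, and allow a week. Vector should give at most two survivors per tetrad. Recurring third or fourth spores, even small ones, show rescue if they resist G418 and depend on the plasmid (for URA3, growing without uracil and failing on 5-FOA). That would point to the selection, so test those with the right markers on haploid selection medium.
2. If none appear although about fifteen wild-type spores received the plasmid, suspect a second recessive lethal mutation linked to the deletion, disruption of an essential neighbor, or expression inadequate for germination. Check the deleted intervals in SGD for overlapping essential genes or promoters. If implicated, try a genomic clone covering both genes.
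3. If still unexplained, remake each deletion in a clean diploid, sparing neighboring features. Rescue there implicates the original strain and gives you a replacement.

If rebuilt strains also fail, use a haploid plasmid shuffle to bypass germination. Please send us the three strain IDs so we can check our stocks.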